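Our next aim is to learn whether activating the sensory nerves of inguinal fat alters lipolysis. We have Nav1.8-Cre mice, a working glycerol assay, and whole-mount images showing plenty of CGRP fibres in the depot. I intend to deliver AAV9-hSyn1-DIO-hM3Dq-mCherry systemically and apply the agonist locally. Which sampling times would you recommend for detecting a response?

Secure expression before choosing times. Systemic AAV9-hSyn1 can miss CGRP and tyrosine hydroxylase axons here, despite their synapsin, so unchanged glycerol might only mean an absent receptor. Antibody enhancement will not rescue that labelling. Use EF1α-DIO instead, since EF1α reaches both classes with less background than CAG, and let Cre supply specificity. Injecting about 3e11 vector genomes of PHP.S into the depot limits spread, but expect only about a third of the targeted axonal area. Because labs report mixed outcomes, first confirm mCherry in CGRP fibres and check adipocytes and Cre-negative mice for leak.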